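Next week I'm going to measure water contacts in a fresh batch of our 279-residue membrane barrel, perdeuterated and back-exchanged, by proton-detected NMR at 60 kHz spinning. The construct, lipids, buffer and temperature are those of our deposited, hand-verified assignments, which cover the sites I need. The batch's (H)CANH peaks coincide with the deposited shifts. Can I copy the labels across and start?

A barrel this large may get only about a quarter of its sequence confidently assigned by FLYA from the six standard 3Ds, which is why a new assignment warrants planning an extra linking pair. You already have verified assignments for this construct under these conditions, with matching peaks, so you need no new sequential assignment. Import the deposited shifts, copy each label to its peak, and record the water-transfer series and its reference spectrum as usual. Go ahead next week as planned.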